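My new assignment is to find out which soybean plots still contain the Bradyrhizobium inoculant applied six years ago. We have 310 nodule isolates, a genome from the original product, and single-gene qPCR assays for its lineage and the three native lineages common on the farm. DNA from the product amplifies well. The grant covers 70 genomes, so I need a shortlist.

The product's amplification cannot justify rejecting negatives, since a descendant could have shed that gene and remained almost identical otherwise. I will reject only isolates that clearly belong to a native lineage.

That means setting Ct cutoffs here, just above the early true positives, using known positives and negatives at similar DNA concentrations. Inoculant-negative isolates then go through the native assays, most frequent first. Anything blank or intermediate throughout gets its species confirmed and is sequenced, alongside marker positives from across the plots. Distance across the genome will identify the inoculant.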